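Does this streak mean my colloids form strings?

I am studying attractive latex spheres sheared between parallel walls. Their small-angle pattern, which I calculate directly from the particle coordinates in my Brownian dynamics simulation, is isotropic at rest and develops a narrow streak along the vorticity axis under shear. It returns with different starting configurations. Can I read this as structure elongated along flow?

Yes, that is the usual reading. Such streaks are suspect when a real laser passes through rheometer glass and optics, which can create them without any sample. Experimenters check for that by imaging the empty cell at several plate rotations. Your pattern comes straight from coordinates, so that source cannot contribute.

Keep the streak in your analysis. Plot intensity against azimuth in a fixed wavevector band that your box resolves, and compare peak widths across shear rates. Maxima perpendicular to flow indicate structures extended along it, and your snapshots will show whether they are strings.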